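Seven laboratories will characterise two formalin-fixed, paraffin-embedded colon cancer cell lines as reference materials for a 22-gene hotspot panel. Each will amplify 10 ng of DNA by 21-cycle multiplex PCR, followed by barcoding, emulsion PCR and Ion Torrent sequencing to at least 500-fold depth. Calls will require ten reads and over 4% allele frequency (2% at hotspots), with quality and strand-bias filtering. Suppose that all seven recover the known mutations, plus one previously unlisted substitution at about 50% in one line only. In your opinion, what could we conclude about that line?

Agreement among seven laboratories doesn't exclude every artefact, since you all share the primers, chemistry and fixed material. So I would ask which errors could produce this particular pattern.

Formalin damage and early polymerase errors arise in individual molecules. Your 10 ng holds roughly 3,000 haploid genome copies, and even if only a tenth amplify, a 50% call needs about 150 of them altered at the same base. Random damage can produce calls near your 2 to 4% thresholds, but it won't put the same substitution in half the reads in seven independent amplifications.

A systematic error is the better objection, because homopolymer miscalls, mispriming or amplification of a pseudogene could recur everywhere. However, these depend on sequence that the two lines almost entirely share, so they should appear in both. Ion Torrent errors are also mostly insertions and deletions, and often strand-biased. Your other line is therefore a good control. A quick look at the reads will confirm that it is well covered and clean at that position, and that the call isn't a misalignment beside a known indel in the positive line.

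I would conclude that this line carries a real, previously unlisted substitution, most likely heterozygous and present in essentially all its cells. Its absence from the list is unsurprising, since earlier characterisation may not have covered or reported that base. The 50% figure doesn't establish copy number in a possibly aneuploid line, or tell you whether the variant is germline, somatic, acquired in culture or functionally important. You can add it to the line's reference profile, with Sanger sequencing from independent primers as a simple confirmation if the material is to be formally certified.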